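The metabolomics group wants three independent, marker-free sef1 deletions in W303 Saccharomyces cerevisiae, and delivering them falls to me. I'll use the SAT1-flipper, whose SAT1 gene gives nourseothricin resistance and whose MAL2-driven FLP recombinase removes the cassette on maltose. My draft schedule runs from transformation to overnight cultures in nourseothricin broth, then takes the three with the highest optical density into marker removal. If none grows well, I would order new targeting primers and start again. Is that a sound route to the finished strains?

The weak point is the overnight. In W303, this flipper at SEF1 gives cells that grow on nourseothricin agar and poorly in nourseothricin broth. My schedule could have me rebuilding strains I already possess.

I'll select and propagate on YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL drug, at a dose that stops the parent. PCR will choose my three clones.

If I need liquid cultures while the marker is in, I'll first inoculate a verified clone and the parent equally into YPD at 0, 10 and 75 µg/mL, and streak matching plates. Densities get read next day, plates after two to three days. Good clone growth in a broth that stops the parent clears that broth for use. Otherwise I stay on agar and try scraping patches for more cells.

If liquid is still essential, I'll spread equal volumes of the clone's diluted drug-free culture with and without drug. Matching counts allow brief drug-free cultures, while a large shortfall on drug means plates. Flanking PCR on single colonies from the drug-free plate would show any excision.

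For deliberate removal, each clone goes into 3 mL of drug-free YP-maltose (maltose in place of dextrose) overnight at 28 °C, then onto YP-maltose agar for three days. I'll streak colonies on YPD with and without 10 µg/mL nourseothricin and confirm the sensitive ones by PCR. The recipients can grow those in ordinary drug-free broth.

My benchmate, reading this over, asks, "Does anybody actually know why they struggle in liquid?"

I have no settled explanation to offer. MAL2 could be leaking, so that cells keep shedding the cassette, or a lone SAT1 copy could be inadequate in broth. The plate route works whichever is true. I'm deleting the selective overnight from the schedule and going from verified patches to maltose.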